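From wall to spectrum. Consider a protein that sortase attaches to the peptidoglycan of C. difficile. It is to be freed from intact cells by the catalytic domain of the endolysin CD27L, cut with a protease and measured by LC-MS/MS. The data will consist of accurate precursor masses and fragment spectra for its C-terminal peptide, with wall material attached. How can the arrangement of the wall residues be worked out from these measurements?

Search for stems both with and without L-Ala, and let fragments decide their order. The reasoning follows from how masses add.

An amidase should leave L-Ala first. Ala (71.037 Da), Glu (129.043 Da) and meso-diaminopimelate (172.085 Da) would then add 372.164 Da, calculated before rounding, and a tetrapeptide would add one more alanine at the far end. In this digest, however, stems lack L-Ala, for unknown reasons. Removing it brings the tetrapeptide back to exactly 372.164 Da, so no gain in mass accuracy separates this main product from the tripeptide.

Fragmentation separates them because the protein holds the stem through meso-diaminopimelate. If Glu is first, it can leave while Ala stays, giving y ions with an extra 243.122 Da. A C-terminal Ala can leave as the whole amino acid, 89.05 Da. If Glu is internal, the predicted losses are Ala alone or both residues together (200.080 Da).

The trimming is established for one overexpressed, tagged protein in one strain, so test each new anchor with ions its protein residues cannot explain. Assign Glu first when both of its losses appear, L-Ala first when the other pattern appears instead, and composition alone when the evidence is absent or mixed.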